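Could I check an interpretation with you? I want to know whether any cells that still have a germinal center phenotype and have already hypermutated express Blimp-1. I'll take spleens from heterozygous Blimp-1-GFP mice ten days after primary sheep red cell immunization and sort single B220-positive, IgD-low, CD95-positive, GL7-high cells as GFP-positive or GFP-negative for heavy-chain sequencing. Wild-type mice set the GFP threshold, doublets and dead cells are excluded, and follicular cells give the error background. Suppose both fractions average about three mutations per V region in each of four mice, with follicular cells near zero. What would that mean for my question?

The first thing I would consider is what green means in this mouse. Assuming it is the usual knock-in, GFP reports transcription from the Blimp-1 locus, and the targeted allele makes no functional protein. Your heterozygotes therefore have one working copy, which could shift how many cells differentiate or how quickly. That would matter for a frequency estimate, but these mice make plasma cells, and you are asking only whether such cells exist. GFP can also outlast its transcript, although naive B cells carry none to hand down, so the signal would still reflect expression after activation.

Next, the gate could admit early extrafollicular plasmablasts, since GL7 and CD95 are also activation markers and B220 is lost gradually. Those cells should be largely unmutated, however, and a fraction dominated by them would average well below its GFP-negative counterpart. Some of your cells may be on their way out of the germinal center, but they still have the phenotype you specified.

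Three mutations is a modest number, so could it be artifact? Polymerase errors, or differences between your strain's V genes and the reference, would appear in follicular cells too, and those are near zero. A light load is also what ten days of a primary response should produce. Sheep red cells are a complex antigen, so there is no single diagnostic affinity mutation, but you do not need one.

Finally, equal averages would also arise if the positives were ordinary germinal center cells sorted by mistake. The main routes are autofluorescence and attachment to a bright plasma cell, which your wild-type threshold and dead-cell and doublet exclusion address.

I would read the result as a yes, with good confidence given agreement across four mice. Some cells that retain a germinal center surface phenotype and have already hypermutated express Blimp-1, as measured by the reporter. Their eventual fate and affinity remain separate questions, and you need no further experiment to answer this one.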